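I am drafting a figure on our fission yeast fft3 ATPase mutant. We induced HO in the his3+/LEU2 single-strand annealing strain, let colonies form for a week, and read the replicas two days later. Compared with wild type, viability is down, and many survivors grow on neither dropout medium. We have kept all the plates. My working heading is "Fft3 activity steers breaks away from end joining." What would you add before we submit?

Your end-joining claim rests entirely on absent growth, yet colonies with correctly annealed LEU2 can also fail on those replicas. Treat them as unassigned. Take at least 10–20 per strain from the nonselective plates and sequence the reporter, including parental and Leu+ controls. Move the proportion with intact LEU2 and the expected deletion into your annealing total, and claim end joining only where its junction appears. Evidence is too limited to predict that proportion. Then follow cutting and product formation by qPCR, since your mutant may just finish annealing late.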